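# Heating power of citrate ferrofluids: not all the iron is magnetic

## What iron assays overcount

When iron oxide nanoparticles are stabilized in water by warming with a large dose of citric acid and then centrifuged, much of the iron in the final fluid, often about half, is not in magnetic particles. An elemental assay therefore overstates the active material. The nonmagnetic share varies widely with formulation, and with a gelatin-only coating it reaches nearly all the iron.

Heating performance in an alternating magnetic field, or specific loss power (SLP), is usually calculated by dividing heating power by a mass derived from total iron. That includes paramagnetic iron, which produces negligible heat. If only half is magnetic, the particles look half as effective as they are, and differences in magnetic content get mistaken for differences in particle quality.

The likely reason is that the acid etches particles into dissolved complexes and ultrasmall remnants, although centrifugation may also enrich nonmagnetic iron by removing poorly dispersed magnetic particles. Either way, it is the final fluid that needs measuring.

## Getting the mass from magnetization

A workable approach is to record the magnetic moment of a known volume of fluid, frozen at 250 K, in fields up to 5.5 T. Subtract water's diamagnetic contribution and extrapolate the linear high-field region to zero field. The intercept is the spontaneous moment, m₀, which excludes the paramagnetic contribution.

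The magnetic oxide concentration is c = m₀/(σ × aliquot volume), where σ is the cores' magnetization per unit mass. A working value for 7–8 nm cores is 50 A·m²/kg. Then SLP = heating power/(c × heated volume). The result is proportional to the assumed σ, so report that value.

As a check, compare magnetic iron, about 70% of c by stoichiometry, with assayed total iron in the same fluid. A shortfall even at the lowest plausible σ means the choice of mass matters.

## When total iron is enough

The shortfall occurs in bare and biopolymer-coated co-precipitated particles of roughly 10 nm, given 1.2–1.6 g of citric acid per gram and held at 60–70 °C for 30 minutes near pH 5. Whether it extends to milder treatments, uncentrifuged fluids or other syntheses isn't established, so check those too.

Total iron is adequate when the two measurements agree, as they do for pectin-coated particles dispersed in plain water. It is also the right basis for heating per administered iron dose.

After warm citric acid treatment, expect SLP based on total iron to understate the particles' performance. Normalize to each fluid's magnetic oxide mass or, without a magnetometer, report the usual value as a lower bound.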